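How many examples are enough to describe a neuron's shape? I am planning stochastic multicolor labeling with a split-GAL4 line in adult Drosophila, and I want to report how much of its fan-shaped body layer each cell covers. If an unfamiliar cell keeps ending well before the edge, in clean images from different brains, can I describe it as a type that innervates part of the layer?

No number of examples from a single line settles this, because they all share whatever that line does to its cells. There is a split-GAL4 line in which fan-shaped body arbors cover only part of their layer. Many reportedly stop short by varying amounts, although the same types are not shortened in other lines. Repetition could therefore lead you to name a type that does not exist.

Start by calling the cell putative, and state which line it came from and how many examples you have.

Next, test the line, with existing images if you can. Look for labeled cells of types already known to span their layer. For each single cell, divide arbor width by layer width. Do the same for those types in an unrelated line, with the same reporter and several brains per line. If they fall short in yours, your unfamiliar cell may be wider than it looks. If they reach across, a problem throughout the line is unlikely, though that does not confirm your particular cell. Skip this comparison if your line contains no such types.

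Then get the evidence that matters most, which is a view of the same cell from an independent source. First try another driver in which you can identify it, ideally with the same reporter and neither of your hemidrivers. If there is none, look for an electron microscopy reconstruction, remembering that one specimen reveals little about variation between flies.

The shape may well be real. Columnar neurons normally occupy part of a layer, and at least one family connecting the asymmetrical body with the fan-shaped body varies widely in coverage.

Describe the type as partially innervating once another source reproduces that shape. Until then, publish it as putative, run any model with both partial and full coverage, and claim only what holds in both.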